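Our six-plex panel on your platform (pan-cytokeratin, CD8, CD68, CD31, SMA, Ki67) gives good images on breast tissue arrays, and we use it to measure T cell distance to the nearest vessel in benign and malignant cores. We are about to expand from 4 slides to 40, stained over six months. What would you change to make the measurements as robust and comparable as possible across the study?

I would first pilot adding CD36, replacing Ki67 if necessary. Normal lobular capillaries can show CD36 without detectable CD31, while carcinoma vessels are mostly CD31-positive, so CD31 alone may inflate benign distances. This varies between labs, so check that CD36-only structures are vessels (red cells, laminin sheath) and whether including them changes your distances. If so, define vessels by either marker, excluding adipocytes by shape.

Then control drift over the six months:

- Mix benign and malignant cores on each slide where possible, and balance them across runs.
- Include a control array of tonsil and breast in every run. Set acceptance limits from three initial runs, with a 20% intensity shift as a starting flag.
- Reserve single lots of antibodies and detection reagents, and test any replacement side by side.
- Cut sections at one thickness within two weeks of staining. If you must cut them together, store them sealed with desiccant at -20°C.
- Lock retrieval, exposure and segmentation settings, and image at a consistent interval after staining.

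Measure from each CD8 cell's center to the nearest vessel edge. Exclude CD68-positive cells from the vessel mask, because macrophages can express CD31, and omit T cells closer to the core edge than to any vessel.

Denser vessels shorten distances by themselves, so report vessel density and compare observed distances with those of random points in the same epithelial or stromal compartment. Analyze core summaries in a mixed model accounting for patient and batch.

Before scaling up, stain serial sections from one pilot array on three separate days. This shows whether technical variation in distance is small beside the difference you hope to detect.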